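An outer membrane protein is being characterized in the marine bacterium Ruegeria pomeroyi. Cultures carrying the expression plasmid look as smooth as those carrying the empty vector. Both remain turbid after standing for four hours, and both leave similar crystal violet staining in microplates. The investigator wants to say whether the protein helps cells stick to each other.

**1. Pack the cells together, then watch them separate. How is this done?**

Centrifuge equal-density cultures, leaving pellets and supernatants undisturbed. Roll at 33 rpm and follow upper-liquid OD600 for two hours.

**2. Why were the original assays insufficient?**

They require clumping in suspension or surface attachment, so they can overlook cohesion that needs forced contact.

**3. What would suggest cohesion?**

Look for a smaller area under the OD curve than the control gives, across at least three independent experiments. These settings have limited support, so confirm that your control disperses gradually.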